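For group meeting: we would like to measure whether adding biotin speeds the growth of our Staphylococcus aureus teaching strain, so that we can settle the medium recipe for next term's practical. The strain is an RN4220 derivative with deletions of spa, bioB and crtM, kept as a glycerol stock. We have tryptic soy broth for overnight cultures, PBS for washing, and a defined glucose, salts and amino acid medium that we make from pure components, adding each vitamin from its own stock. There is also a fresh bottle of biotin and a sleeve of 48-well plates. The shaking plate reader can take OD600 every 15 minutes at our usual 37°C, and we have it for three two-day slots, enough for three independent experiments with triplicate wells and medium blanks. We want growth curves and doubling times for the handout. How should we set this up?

Our strain lacks bioB, which encodes biotin synthase, the last step in making biotin. In a medium built from pure components, we should therefore expect no sustained growth without the vitamin. We can be quite confident that it belongs in the recipe, so the useful question is how much we need. The other deletions remove protein A and the golden pigment, and neither should affect that.

A simple comparison with and without biotin could still mislead us, because the tryptic soy broth supplies biotin as well as an inoculum. PBS will remove what is outside the cells, but not what they have stored or attached to their enzymes. They need so little that this could support several doublings, giving similar early slopes in both conditions. We might then call biotin optional, or print a doubling time for a culture that was merely using up its reserves.

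Could anything else stand in for it? Fatty acids can partly relieve the requirement, but we have no Tween or serum in the medium, and pure amino acids should not bring the traces that a casein digest might. Biotin dissolves poorly in water and is often helped along with alkali, but at nanomolar doses the solvent will be negligible. Evaporation over two days should mostly affect the late readings, after the interval we will fit.

We will run a dose series of 0, 0.1, 0.3, 1, 3, 10, 100 and 1,000 nM biotin, in triplicate with medium blanks, in each of the three slots. To limit carryover, we will wash the overnight cells twice, incubate them for about four hours in biotin-free medium, and inoculate at an OD600 near 0.005. We will fit doubling times only to sustained exponential growth, and the recipe will get about ten times the lowest concentration that gives both full rate and full yield.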